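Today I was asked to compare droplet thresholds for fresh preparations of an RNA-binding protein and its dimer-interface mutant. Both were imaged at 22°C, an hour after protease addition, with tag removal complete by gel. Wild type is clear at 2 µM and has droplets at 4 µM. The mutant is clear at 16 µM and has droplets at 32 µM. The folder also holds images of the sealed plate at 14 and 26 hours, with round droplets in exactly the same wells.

Can I trust the mutant's clear wells? I would doubt them if an early image were all I had. Weakly interacting prion-like proteins can sit clear for 10–12 hours after losing their tag and then condense, which makes a mutation look more damaging than it is. The sign would be droplets turning up at lower concentrations overnight.

That did not happen on this plate. The same wells are positive at 1, 14 and 26 hours for both proteins, and the seal guarded against evaporation. Neither construct shows a long lag, so I can use the one-hour scores as they are, with no repeat.

I will report a threshold between 2 and 4 µM for wild type and between 16 and 32 µM for the mutant. That is roughly an eightfold shift, with the brackets allowing fourfold to sixteenfold. I will give the buffer, temperature and imaging times, and call the values apparent because nobody measured the supernatants. An hour will also do for further runs of these two proteins under these conditions.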